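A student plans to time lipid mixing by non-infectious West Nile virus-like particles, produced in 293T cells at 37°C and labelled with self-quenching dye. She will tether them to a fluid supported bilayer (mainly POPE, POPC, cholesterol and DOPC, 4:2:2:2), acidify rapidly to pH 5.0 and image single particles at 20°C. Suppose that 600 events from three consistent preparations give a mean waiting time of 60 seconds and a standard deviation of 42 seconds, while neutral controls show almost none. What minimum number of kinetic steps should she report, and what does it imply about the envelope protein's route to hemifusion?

For a process made of memoryless steps, the squared mean waiting time divided by the variance gives a lower bound on the number of steps. Here that is (60/42)², or 2.04. With 600 events, its standard error is roughly 0.15, so the slight excess over two does not justify rounding up to three.

Temperature deserves consideration because 20°C is below both body temperature and the melting transition of pure POPE, about 25°C. However, POPE is mixed here with low-melting POPC and DOPC and with cholesterol, and the bilayer is fluid, so a gel-phase barrier is unlikely. Cooling probably slows the protein's rearrangements and may alter their relative rates. To invalidate the inference, though, it would have to introduce a step absent from the normal route. Acid-triggered flavivirus fusion works readily at room temperature, and nothing here suggests a different pathway. The times should simply be reported as applying at 20°C.

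Variation in particle size or maturation could also mix faster and slower populations. That broadens the distribution and lowers the calculated number, so it could hide steps but would not undermine a minimum. Conversely, a fixed acidification lag could make a single step look like two, but it would need to last about 18 seconds, which is implausible with rapid exchange.

She should report a minimum of two kinetic steps at pH 5.0 and 20°C. Two sequential steps averaging about 30 seconds each would reproduce both the mean and the spread. The envelope protein's route to hemifusion is therefore not governed by one rate-limiting transition, and the particle passes through at least one intermediate state. These data do not identify the steps, exclude additional faster ones, or distinguish successive rearrangements from the formation of more than one trimer.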